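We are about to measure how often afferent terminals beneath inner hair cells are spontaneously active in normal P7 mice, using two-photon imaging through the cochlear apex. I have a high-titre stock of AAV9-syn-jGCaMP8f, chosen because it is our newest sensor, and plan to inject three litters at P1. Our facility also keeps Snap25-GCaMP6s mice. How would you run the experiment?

Use the Snap25-GCaMP6s mice and skip the injections. Even at high titre, your viral approach may reveal only about a tenth as many transients, probably because weak expression leaves small events buried in noise. Having enough indicator matters more here than having the newest one.

Record at least five minutes per field. Pool each hair cell's terminals, merging peaks within one second, and expect roughly one or two events per minute. The expression explanation remains unconfirmed, so if rates are several times lower, check whether dimmer terminals look quieter.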